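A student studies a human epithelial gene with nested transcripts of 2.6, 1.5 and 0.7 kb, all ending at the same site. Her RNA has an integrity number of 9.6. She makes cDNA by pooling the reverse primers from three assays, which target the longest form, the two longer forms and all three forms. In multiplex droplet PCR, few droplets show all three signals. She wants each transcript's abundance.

**1. How do these droplet patterns arise?**
Each droplet reports the regions present on the cDNA it received. Pooled primers start copying at several sites, so one long RNA yields separate cDNAs that enter different droplets. Triple positives can therefore be scarce even when long transcripts are common.

**2. What should she do instead?**
She should make one continuous cDNA per transcript, using a single gene-specific primer just downstream of the most 3′ amplicon. Copying about 500 ng of DNase-treated RNA in a tube with SuperScript IV can keep regions linked across nearly 3 kb. She then dilutes until under 20% of droplets are positive. Triple, middle-plus-3′ and 3′-only patterns represent the three forms. Longest copies per droplet approximate −ln(1 − f), with f the triple-positive fraction of all droplets. Dividing by droplet volume and correcting for dilution gives concentration.

**3. How can she trust the result?**
Reverse transcription can miss regions in tubes or inside droplets, and nobody knows why labs get different results. She should test full-length DNA, then compare a synthetic RNA's Poisson-corrected intact fraction with electrophoresis. Knocking down the longest form should leave the shorter forms' counts steady.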